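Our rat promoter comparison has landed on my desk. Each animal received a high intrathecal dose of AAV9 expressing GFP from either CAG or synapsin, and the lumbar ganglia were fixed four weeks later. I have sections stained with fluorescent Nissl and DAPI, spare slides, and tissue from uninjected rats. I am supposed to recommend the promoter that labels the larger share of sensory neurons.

Neurons expressing a viral reporter very strongly can lose their Nissl staining, so Nissl selection could penalize the stronger promoter. Whether rats behave like mice here needs checking. After counting N Nissl-stained neurons, P of them positive, I will search GFP for A additional nucleated, neuron-shaped cells. Comparing 100 × (P + A)/(N + A) with 100 × P/N per rat gives a reasoned, though unvalidated, estimate of the bias. Dead neurons escape both counts, so I will also grade adjacent hematoxylin and eosin sections blind for satellite cell nodules. Wherever lesions appear, I will report percentages of surviving neurons.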